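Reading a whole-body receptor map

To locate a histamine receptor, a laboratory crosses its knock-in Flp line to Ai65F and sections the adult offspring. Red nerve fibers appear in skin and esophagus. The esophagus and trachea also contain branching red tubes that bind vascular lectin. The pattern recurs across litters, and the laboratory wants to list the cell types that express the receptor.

Most people would first confirm the signal with anti-DsRed, then attribute the vessels to present or embryonic expression. However, the antibody shows only that tdTomato is there. Ai65F can make that protein in tracheal, gut and bladder vessels without Flp, litter after litter, so regard these vessels as probable background.

The deciding step is to image every mapped organ in reporter-only mice, with matching copy number, staining and exposure. Clean skin cannot clear the esophagus. Compare nerves and vessels separately, omit whatever both genotypes share, and consider developmental history only for what requires Flp. The vascular pattern rests on limited, qualitative evidence, so if matched vessels are clean, pursue the signal as driver-dependent.

Next, assay transcripts or agonist responses in labeled and unlabeled cells from each tissue. Divide double-positive cells by labeled cells for predictive value, and by assay-positive cells for sensitivity. One cross can capture most expressing cells in one tissue and miss most in another, so darkness means little until sensitivity is known.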